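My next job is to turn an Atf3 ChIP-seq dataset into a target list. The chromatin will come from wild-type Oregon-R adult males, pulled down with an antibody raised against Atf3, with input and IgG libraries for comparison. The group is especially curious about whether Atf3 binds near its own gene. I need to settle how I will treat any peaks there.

I remember that when Atf3 is expressed from a BAC, about a quarter of the calls gather in the cloned region despite control subtraction. With a large transgene, I would count that region's peaks and shelve any pile-up pending further support.

These flies are wild type, though, and the antibody recognizes their own protein. No construct contributes reads around atf3, so a special filter would only risk losing the sites the group cares about. I will call peaks normally against the controls and assign targets by the same criteria everywhere, including at atf3.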